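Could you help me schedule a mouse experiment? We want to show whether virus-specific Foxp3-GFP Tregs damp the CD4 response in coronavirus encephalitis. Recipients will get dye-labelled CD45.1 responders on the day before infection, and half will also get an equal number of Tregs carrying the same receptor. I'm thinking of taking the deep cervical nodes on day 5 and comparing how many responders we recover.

Expect more responders in those nodes with Tregs, even though the response is suppressed. These Tregs raise node counts on days 3 and 5 and lower them on day 4, while spleen and brain counts stay reduced. On day 3 they even increase dye dilution in the node.

Harvest both groups on all three days. Count total responders per node, spleen and brain, excluding the Tregs, and examine dye in node and spleen. Read the sites together, and report suppression on days when node and spleen both hold fewer, less-divided responders.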